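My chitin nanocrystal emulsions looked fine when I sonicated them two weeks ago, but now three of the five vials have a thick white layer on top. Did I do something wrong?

Probably not. A thick white layer is usually cream, meaning intact droplets that have floated up. Chitin-stabilised droplets are often several micrometres across, so this is normal after two weeks. Photograph the vials, invert them gently ten times, and see which description fits:

1. If the layer mixes back evenly, it is ordinary creaming. You can carry on using the emulsion, mixing before each sample.

2. If it stays lumpy without looking oily, the droplets have probably clustered. Keep the pH around 3 to 5 and salt near 10 to 20 mM or below, since chitin loses charge towards neutral pH and salt screens what remains.

3. If you see clear oil or shiny beads, droplets have merged. Remake those with about twice the chitin per gram of oil.

Compare a diluted drop from all five under a microscope. If the recipes differed, the two uniform vials may simply have more chitin or less oil. If they were identical, larger droplets in the other three suggest uneven sonication, so keep probe depth, volume and time constant.

For less creaming next time, try 10% oil with 0.5 to 1% chitin in the water. Disperse the nanocrystals first, then add the oil and sonicate in pulses for two to three minutes in an ice bath.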